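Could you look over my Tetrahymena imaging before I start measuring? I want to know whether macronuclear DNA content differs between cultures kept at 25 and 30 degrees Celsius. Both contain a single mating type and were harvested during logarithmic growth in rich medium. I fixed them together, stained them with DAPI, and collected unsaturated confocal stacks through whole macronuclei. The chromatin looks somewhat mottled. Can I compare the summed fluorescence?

Yes, go ahead with DAPI. It misleads in the Pdd1p heterochromatin bodies of developing macronuclei, which look dim although strong anti-DNA antibody staining suggests concentrated DNA. Those bodies form during conjugation. Your cells are growing vegetatively as one mating type, so they lack them, and you have no need for the antibody or hybridization on that account.

Outline each whole macronucleus, exclude the micronucleus, and sum background-subtracted intensity through the stack. Keep acquisition settings identical and compare independent cultures. Report relative DNA content, remembering that cell-cycle stage contributes to its spread.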